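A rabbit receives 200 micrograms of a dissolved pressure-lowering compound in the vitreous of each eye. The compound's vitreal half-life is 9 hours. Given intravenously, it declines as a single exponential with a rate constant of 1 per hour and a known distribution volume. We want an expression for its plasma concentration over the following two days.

Follow a molecule from needle to blood sample. Vitreal measurements record only its departure, so the amount remaining obeys

dA/dt = −k1·A, with A(0) = 400 micrograms and k1 = 0.077 per hour.

Intravenous measurements describe only what happens after arrival, giving elimination rate k5 and volume V. Any wait in between escapes both. Assign waiting molecules to a transit amount B and circulating ones to C, both initially zero:

dB/dt = k1·A − k2·B

dC/dt = k2·B − k5·C

Concentration is C/V. Because elimination is fast, plasma follows B with a lag near 1/k5. Setting dB/dt to zero gives

Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5.

As k2 approaches k1, this becomes 1/k1 + 1/k5, or 14 hours. Feeding k1·A straight into C instead gives under 3 hours and about twice the height.

Real drugs show both timings, and experience varies across laboratories. Simulate both, then check by sampling densely from the first hour to 27 hours, finishing at 54. Keep k1, k5 and V fixed, and obtain k2 by fitting that plasma profile.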